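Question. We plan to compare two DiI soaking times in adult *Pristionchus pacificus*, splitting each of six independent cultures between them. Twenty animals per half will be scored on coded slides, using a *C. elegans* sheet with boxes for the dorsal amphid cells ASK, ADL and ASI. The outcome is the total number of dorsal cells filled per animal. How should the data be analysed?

Model answer. Scorer bias is the obvious concern, but the slides are coded.

Less obviously, the sheet borrows identities from another species, and a label used in a new setting may pick out different objects. In Arctic water, for instance, primers meant for one diatom genus also amplify another. Here the dorsal trio is most likely ADF, ASK and ADL from front to back, so all three boxes are probably misnamed.

To do harm, however, that error needs a conclusion that depends on which cell is which. This outcome is a total, and three filled cells add up to three under any names. Tracing axons to establish identity would change nothing.

Score as planned, average the counts within each half-culture, and compare the soaking times as six pairs. Report the mean difference in filled dorsal cells, with its confidence interval.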